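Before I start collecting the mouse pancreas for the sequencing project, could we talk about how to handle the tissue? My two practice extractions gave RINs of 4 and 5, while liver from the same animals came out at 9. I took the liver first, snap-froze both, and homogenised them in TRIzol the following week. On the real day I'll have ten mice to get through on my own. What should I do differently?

Take the pancreas first and homogenise it immediately. It is packed with RNases, which act during dissection and again as frozen tissue thaws. Your liver result suggests the extraction itself is fine.

- Kill and process one mouse at a time, with tubes labelled beforehand, alternating experimental groups.
- Within a minute or two, take 20 to 30 mg from a consistent region and homogenise in 1.5 to 2 mL of cold TRIzol.
- Freeze lysates on dry ice, store at -80°C, and extract later.

If you can't homogenise there, snap-freeze tiny pieces in liquid nitrogen and grind them frozen before adding TRIzol. Injecting the pancreas with RNAlater also works, whereas soaking alone is unreliable.

Rehearse on two mice, aiming for RIN 7 or above, and allow about 15 minutes each.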